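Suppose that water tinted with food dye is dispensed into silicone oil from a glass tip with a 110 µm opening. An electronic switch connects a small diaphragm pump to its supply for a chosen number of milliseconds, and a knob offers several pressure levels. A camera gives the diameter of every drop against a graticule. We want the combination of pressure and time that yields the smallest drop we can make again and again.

The natural first move is to write volume as steady flow times duration and reduce the pressure. However, the pump starts from rest.

As an illustrative, untested model, let pressure rise as P = kt, where stronger drive increases k. Flow begins at the capillary threshold 2γ/R, with tension γ and meniscus radius R, and hence at time t₀ = 2γ/(Rk).

If flow equals a conductance G times the excess pressure, integrating to the pulse's end T gives

V = Gk(T − t₀)²/2.

An onset jitter δ produces relative scatter s ≈ 2δ/(T − t₀). The smallest volume at a tolerable s is therefore 2Gkδ²/s². If jitter comes from a varying threshold, δ scales as 1/k, so this minimum falls as drive increases.

Accordingly, use maximum pressure unless it jets, start at 10 ms, and subtract 1–2 ms at a time. Size replicate drops by V = πd³/6 and retain the shortest stable pulse. Expect a few tens of nanolitres, roughly half the low-pressure minimum, and verify this with fresh drops.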